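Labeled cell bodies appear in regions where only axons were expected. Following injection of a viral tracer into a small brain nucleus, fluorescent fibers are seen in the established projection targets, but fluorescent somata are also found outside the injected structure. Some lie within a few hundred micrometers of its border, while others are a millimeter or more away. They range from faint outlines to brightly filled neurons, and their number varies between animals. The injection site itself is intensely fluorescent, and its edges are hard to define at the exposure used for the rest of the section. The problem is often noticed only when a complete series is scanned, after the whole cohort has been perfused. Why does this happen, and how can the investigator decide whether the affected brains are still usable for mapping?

The likeliest explanation for nearby somata is spread of virus, including reflux up the pipette track. Distant somata usually reflect retrograde uptake by axon terminals, which many AAV serotypes show at high doses. Anterograde transsynaptic spread is a third possibility, chiefly with high-titer AAV1 carrying a recombinase.

To separate these, reimage the injection site below saturation, define its borders with a counterstain, and plot every labeled soma. Spread produces a gradient that ignores anatomical boundaries or follows the track. Retrograde cells cluster in known input regions, whereas transsynaptic cells lie within terminal fields. In reciprocally connected regions, compare the somata's distribution with those of labeled terminals and of cells labeled by a conventional retrograde tracer from the same site. If those two patterns differ, the closer match suggests the main route. AAV1 labeling can be mostly transsynaptic despite a heavy return projection, but this may not hold everywhere, so check each pathway. Check faint profiles in an unused channel and in uninjected tissue, since lipofuscin fluoresces broadly.

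A brain is usable when the injection is centered correctly and the stray cells are too few, or project to the wrong places, to explain the fibers being mapped. Remember that retrogradely labeled neurons also fill their collaterals. Set exclusion criteria before quantifying, and trust projections that persist in the cleanest cases. Those that grow with the stray cell count are suspect, and injections that missed the nucleus make useful controls.

Next time, try 20 to 50 nl at a fivefold lower titer, wait ten minutes before withdrawing, and scan a pilot brain first. If spread persists, use iontophoresis or a Cre-dependent vector in a suitable driver line.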